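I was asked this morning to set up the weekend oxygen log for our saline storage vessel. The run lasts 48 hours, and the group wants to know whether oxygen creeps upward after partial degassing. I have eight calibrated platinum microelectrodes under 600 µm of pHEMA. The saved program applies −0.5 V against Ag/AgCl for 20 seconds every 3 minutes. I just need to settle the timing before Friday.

A quick run with the saved program could report an air leak that does not exist. Three minutes sounds sufficient for oxygen to return to the platinum, but pulsing under this gel can itself enlarge the current. I would be applying 960 pulses, and at around 0.1% each, the signal might nearly double if the trend held.

So how many pulses can I afford? I can tolerate 5% drift, which buys about 50. Spreading those over 2,880 minutes gives 58 minutes, so I will read hourly. The gel responds too slowly for 3-minute readings to add much anyway.

That 0.1% is thinly supported, especially beyond one day. I will first hold three sensors in air-saturated, protein-free saline at constant temperature and read them hourly for 48 hours. For each, I will average the final 5 seconds of every pulse, fit magnitude against time, and calculate the percentage gain per pulse as 100 × slope × interval / initial magnitude.

If it is too high, I will space readings further apart. A common correction would be unreliable because heavily pulsed sensors diverge.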